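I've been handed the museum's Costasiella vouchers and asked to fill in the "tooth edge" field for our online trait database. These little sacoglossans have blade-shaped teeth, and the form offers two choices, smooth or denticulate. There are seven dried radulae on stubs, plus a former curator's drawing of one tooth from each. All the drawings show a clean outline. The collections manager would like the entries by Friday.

First I need SEM views along every accessible, mature tooth in both limbs. Copying the drawings would be quick, but each records just one tooth, perhaps through optics too weak for fine denticles. In Elysia, a radula can be smooth at the active tooth yet denticulate on an older, descending one. That rests on very little material, and I don't know whether Costasiella does the same. Going through all seven is how I'll check.

So I mustn't skip the used teeth as worn. I'll confirm that each ribbon lies sideways, take an overview and number from the active tooth. Every tooth gets a row for position, state and damage. Anything apparently smooth gets tilted, and anything buried, dirty or snapped is unscorable. Each limb then gets a count of denticulate over scorable.

The form also needs a third choice for both states within one radula, with paired images and a warning against identifying species from that field alone. I'll select "smooth" only where I find no denticles anywhere, and attach coverage and resolution.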